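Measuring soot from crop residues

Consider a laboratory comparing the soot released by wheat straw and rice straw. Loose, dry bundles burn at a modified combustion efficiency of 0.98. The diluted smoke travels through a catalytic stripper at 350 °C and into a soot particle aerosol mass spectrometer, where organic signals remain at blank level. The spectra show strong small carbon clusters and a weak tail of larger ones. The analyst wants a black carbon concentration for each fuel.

Before converting clusters to mass, consider what reaches the laser. Fresh smoke from smoldering fuel, at a combustion efficiency near 0.8, carries abundant organic material that the laser appears to char. The resulting C₅⁺ and larger ions can inflate black carbon roughly tenfold, which is why only C₁⁺–C₄⁺ should be counted in such smoke.

These straw particles come from flaming combustion and have passed through a stripper, leaving no detectable organics. There is essentially nothing to char. The larger clusters therefore belong to the soot, and the ordinary sum is appropriate.

Fit the carbon clusters at high resolution, subtract the filtered-air background, and add their signals in nitrate-equivalent mass. Then calculate

black carbon = ΣCₙ/(RIE × CE).

Here RIE is the relative ionization efficiency, calibrated over the same range of ions, and CE is the collection efficiency. Choose a CE suited to bare soot, whose irregular particles spread out and partly miss the laser beam. Finally, correct for dilution and for particle losses in the stripper, and compare the fuels across replicate burns.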